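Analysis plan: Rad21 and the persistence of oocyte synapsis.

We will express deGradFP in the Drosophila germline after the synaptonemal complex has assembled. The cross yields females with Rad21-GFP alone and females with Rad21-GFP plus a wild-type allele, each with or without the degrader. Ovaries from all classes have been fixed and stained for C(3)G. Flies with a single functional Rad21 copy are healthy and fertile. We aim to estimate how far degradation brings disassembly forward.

Oocytes build the complex with whichever Rad21 is available, and the degrader later removes the tagged share. Females with a wild-type allele therefore also lose installed subunits and may show about half the full advance, despite the gene's haplosufficiency. Using them as the baseline would shrink our estimate.

We will analyze them as a partial-loss group. Each degrader-bearing class will be compared by Mann-Whitney test with degrader-free siblings of identical Rad21 genotype. Since other groups report varying outcomes, that comparison will also check whether our heterozygotes are intermediate.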